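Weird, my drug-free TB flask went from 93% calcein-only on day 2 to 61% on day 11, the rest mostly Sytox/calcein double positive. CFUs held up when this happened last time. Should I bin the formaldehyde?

I wouldn't bin it. My best bet is that the flask has aged. Your day 2 value is normal for healthy, exponentially growing TB after fixation, and a drift into the double-positive gate by day 11 is expected, probably because older cells let in some Sytox while remaining culturable. Old cultures can also be dense and clumpy, and one dead cell or some extracellular DNA stuck to live cells makes the whole event double positive. Either fits your CFUs holding up.

First check that your Sytox boundary encloses the whole live cluster in a young, dual-stained control, since one set on unstained cells can count live cells as double positive. Then backgate the double positives. High scatter and pulse width suggest clumps, so check your Tween or tyloxapol (usually 0.05%), let aggregates settle and gate tightly on singlets. If they look like single cells, try a DNase treatment before staining, and keep the staining OD and timing constant.

Both stains hold up when cells are pelleted and resuspended in formaldehyde. If you still suspect the bottle, stain the old culture and a mid-log one side by side, pellet, and fix each with current and fresh methanol-free formaldehyde, keeping your validated inactivation conditions. Include a heat-killed control and plate both cultures before fixing.

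If the effect follows the bottle, replace it. If it follows the culture, start more dilute or shorten the assay so controls stay below about OD 0.8. Meanwhile, compare treated samples with drug-free controls of the same age, report double positives separately rather than as dead, and trust CFUs at late time points.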